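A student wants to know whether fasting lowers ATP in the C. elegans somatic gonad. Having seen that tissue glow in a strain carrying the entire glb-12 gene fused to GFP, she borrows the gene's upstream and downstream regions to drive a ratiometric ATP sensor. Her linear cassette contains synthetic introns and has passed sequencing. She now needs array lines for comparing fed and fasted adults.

Gonadal expression from glb-12 flanks depends on the gene's own introns.

**Why would her cassette fall short alone?** It lacks those introns, and synthetic ones cannot substitute.

**How can she fix this without recloning?** She should co-inject purified genomic PCR products spanning intron 1, introns 2–3, and intron 4, each at 2–6 ng/µL, with the sensor at 50 ng/µL and a marker.

**How will she know it worked?** The benefit is unquantified, so she should compare gonadal fluorescence with and without fragments, then measure ATP only in clearly expressing gonads.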